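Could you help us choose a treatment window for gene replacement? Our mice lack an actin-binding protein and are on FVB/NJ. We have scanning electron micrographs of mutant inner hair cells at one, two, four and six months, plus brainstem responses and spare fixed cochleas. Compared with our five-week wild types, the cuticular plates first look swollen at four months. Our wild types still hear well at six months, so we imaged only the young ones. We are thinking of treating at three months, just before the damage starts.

Hold off on that date, because your apparent onset may be normal aging. Wild-type FVB/NJ inner hair cell plates can enlarge and grow a small knob by about four months, despite good hearing. From above, this resembles pathological swelling.

1. Most importantly, image wild types at all four ages, matching background, cochlear position and viewing angle. The age change is known from only one colony, so establish its timing in yours.

2. Record apical area and knobs separately, and set criteria from each age's controls. Criteria that flag many older wild types are probably detecting age.

3. Examine ambiguous bulges in radial sections by transmission electron microscopy. Normal plates stay dense and homogeneous, even when overhanging a neighbor. Discontinuous plates, or plates displaced to the cell border, indicate pathology.

4. Calculate affected cells divided by cells examined, separately for plates and bundles. Plot each against brainstem response amplitude loss at the corresponding frequency, since bundles may track hearing when plates do not.

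Schedule treatment ahead of the earliest confirmed departure from same-age controls.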